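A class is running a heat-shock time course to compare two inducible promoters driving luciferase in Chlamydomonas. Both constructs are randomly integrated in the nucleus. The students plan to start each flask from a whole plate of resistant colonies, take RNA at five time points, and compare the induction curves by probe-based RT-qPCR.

Whole-plate pooling is customary, but it often yields mostly non-expressers, which can flatten both curves toward background.

**1. What should come first?**

Screen about 160 induced clones per promoter for luciferase. If few respond, retest the best five of each and run the time course on those.

**2. What gets reported?**

Report the curves as those of top expressers, with each promoter's responding fraction separately.

**3. Does pooling always fail?**

No. Evidence is sparse and labs disagree, so check whether RNA signals exceed parental and no-reverse-transcriptase controls and agree with luciferase.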